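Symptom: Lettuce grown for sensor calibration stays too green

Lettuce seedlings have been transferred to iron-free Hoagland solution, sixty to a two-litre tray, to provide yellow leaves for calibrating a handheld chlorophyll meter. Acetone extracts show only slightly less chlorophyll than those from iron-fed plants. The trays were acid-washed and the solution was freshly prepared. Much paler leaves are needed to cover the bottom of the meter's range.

Try fewer plants before hunting for stray iron. In Arabidopsis, manganese and zinc entering through the induced iron-uptake system appear to deepen yellowing, and crowding cuts each plant's share (concentration × volume ÷ plant number). Adding seedlings to use up iron could therefore backfire. Keep both metals at full Hoagland strength, with sufficient sulphate and uniform solution changes. Because this is unconfirmed in lettuce, compare your present density with 100 and 400 ml per plant, each with iron-fed controls. Choose using chlorophyll in newly formed leaves. If they remain green, measure their manganese, zinc and iron.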